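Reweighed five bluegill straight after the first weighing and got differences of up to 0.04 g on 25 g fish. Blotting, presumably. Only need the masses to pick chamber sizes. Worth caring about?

No, 0.04 g on a 25 g fish is only 0.16%, about a drop of water, so blotting easily explains it and it won't affect chamber choice. Use the first weights, rounded to the nearest gram. If these are for intermittent flow respirometry, aim for roughly 20 to 50 times the fish's volume, or about 0.5 to 1.25 L including tubing, and check that the chamber is deep enough for a bluegill to sit upright comfortably.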